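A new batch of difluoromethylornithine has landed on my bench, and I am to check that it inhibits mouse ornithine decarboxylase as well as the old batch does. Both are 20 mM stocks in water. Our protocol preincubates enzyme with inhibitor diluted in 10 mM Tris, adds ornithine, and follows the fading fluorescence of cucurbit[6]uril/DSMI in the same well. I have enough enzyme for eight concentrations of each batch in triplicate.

Both stocks are aqueous, so dosing brings no organic solvent to the reporter. The time to worry is when compounds come in DMSO, which competes with DSMI for cucurbit[6]uril and removes most of the signal at a routine 0.5%. Nothing on this plate supplies it. A separate reaction followed by dilution would only cost me sensitivity, so I will use the continuous protocol as written.

I will put both dilution series on one plate, with water as the vehicle control. Preincubation times must be identical because this inhibitor acts irreversibly. My usual enzyme-free wells will cover reporter alone, reporter with a putrescine spike, and reporter with the top dose of each batch, all containing ornithine. Those will show whether the dye responds and whether either sample disturbs it directly.

Then I will start the reactions, fit the early slopes, and calculate inhibition as 100 × (1 − inhibited slope/control slope). If the two dose-response curves agree within our normal repeatability, the new batch passes.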